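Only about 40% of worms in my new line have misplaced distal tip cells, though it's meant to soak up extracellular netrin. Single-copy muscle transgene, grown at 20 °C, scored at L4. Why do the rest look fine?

Probably nothing is wrong. Even unc-6 null mutants have incompletely penetrant distal tip cell defects, because other cues help the cells turn dorsally. A trap usually leaves some netrin free as well, so 40% is a respectable effect if your controls are near zero.

Score an unc-6 null such as ev400 beside your line at 20 °C, along with siblings lacking the trap. Count anterior and posterior arms separately, since posterior arms are usually more affected, and aim for about 100 of each.

- If your line matches the null, you've reached the ceiling, and more trap is unlikely to help.
- If it's clearly weaker, capture is probably incomplete. Confirm that the transgene is homozygous, as well as the netrin tag if your binder needs one. Then add a second copy, or put the tagged allele over a null to reduce the supply.
- If the null also looks mild, check your scoring. A cell that misses its dorsal turn can still head back towards the midbody along the ventral side, so trace the whole arm by DIC.

Should extra trap make no difference, express it in the ventral cells that make netrin, catching the ligand as it emerges. Bear in mind that a trap on all body muscle can also relocate netrin dorsally, so it needn't mimic the null exactly.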